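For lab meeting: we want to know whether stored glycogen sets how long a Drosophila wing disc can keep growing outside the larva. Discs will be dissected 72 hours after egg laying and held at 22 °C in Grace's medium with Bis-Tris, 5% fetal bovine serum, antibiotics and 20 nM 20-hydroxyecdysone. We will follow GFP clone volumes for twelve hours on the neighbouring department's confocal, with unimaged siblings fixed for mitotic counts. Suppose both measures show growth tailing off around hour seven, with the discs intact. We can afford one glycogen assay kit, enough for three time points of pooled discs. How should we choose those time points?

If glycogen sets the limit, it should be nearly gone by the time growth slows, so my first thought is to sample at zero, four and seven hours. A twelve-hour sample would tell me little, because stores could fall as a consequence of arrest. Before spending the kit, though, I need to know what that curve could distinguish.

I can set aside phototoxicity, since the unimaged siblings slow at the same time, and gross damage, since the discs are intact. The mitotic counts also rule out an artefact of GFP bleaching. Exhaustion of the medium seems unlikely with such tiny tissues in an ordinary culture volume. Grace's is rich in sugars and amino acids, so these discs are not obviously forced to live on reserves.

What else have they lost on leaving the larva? They have lost circulating signals such as insulin-like peptides, and also whatever the animal does to clear inhibitory substances. Either loss could stop growth regardless of glycogen, and I can't pick a cause from these observations. One remedy has been reported experimentally and could not be predicted from this description: about 8 ng/ml adenosine deaminase can help young wing discs through long incubations in this kind of medium. My discs are young and get no such supplement. The support is thin, so I would treat adenosine as a candidate and make no assumption about how much extra growth to expect.

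I would not fix the time points yet, because hour seven may mark a limit of the medium and I have only one kit. I would first split siblings between deaminase and vehicle at dissection and follow growth and mitoses to twelve hours, turning to insulin if there is no difference. Only with that curve in hand would I sample, at zero, halfway to the slowdown and at its start. If growth no longer slows within twelve hours, I would extend the curve first.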